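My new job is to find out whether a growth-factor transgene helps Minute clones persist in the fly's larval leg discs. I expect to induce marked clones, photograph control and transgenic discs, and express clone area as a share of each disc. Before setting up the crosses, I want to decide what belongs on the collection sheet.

Each percentage will come from one larva, and each average from whatever mixture of males and females I pick. In the wing pouch, Minute cells cover less in males, so an unequal mixture can fake a rescue. Leg discs may have a gap too, in either direction.

I will collect about 15 of each sex per genotype from one induction, sharing vials between the sexes. I will compare male with female coverage, test the transgene within each sex, and count border deaths separately. Sex goes on the sheet, and if it matters I will start with separate analyses.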